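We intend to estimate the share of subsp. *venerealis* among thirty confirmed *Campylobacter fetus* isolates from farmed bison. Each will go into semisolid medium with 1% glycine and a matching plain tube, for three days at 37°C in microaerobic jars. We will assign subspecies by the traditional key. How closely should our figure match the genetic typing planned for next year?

People generally fear that sickly cultures will mimic glycine sensitivity, but your plain tubes will reveal those.

I would look instead at the use of one sharp boundary to define a group. Members without the customary trait get excluded, so the count errs downward. In electrophysiology, demanding a textbook reversal voltage probably rejects many true proton currents from small cells, where leak distorts the reading.

Your key demands that *venerealis* fail in glycine, and gives every exception to subsp. *fetus*. I therefore suspect that your figure will be low, though I can't say how far for bison isolates in tubes.

On plates, *venerealis*, including biovar intermedius, can tolerate up to 1.1%, so growth at 1% doesn't identify *fetus*. Add tubes at 1.1, 1.2, 1.3 and 1.5%, and run everything in duplicate. Borrow typed *fetus*, *venerealis* and intermedius controls to see whether the boundary holds in your medium. If it doesn't, await the genetics. If it does, count as presumptive *fetus* only isolates growing above 1.1%.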